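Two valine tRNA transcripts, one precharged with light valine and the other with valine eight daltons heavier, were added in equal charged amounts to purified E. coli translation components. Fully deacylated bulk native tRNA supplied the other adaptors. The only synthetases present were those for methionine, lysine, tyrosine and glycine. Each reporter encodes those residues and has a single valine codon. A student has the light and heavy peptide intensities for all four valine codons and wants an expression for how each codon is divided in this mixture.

First list the tRNAs that can actually deliver valine. Native isoacceptors can invade a weaker transcript's codons when they are charged, which is the usual reason to replace them all. Here they were deacylated and have no synthetase, so only the two transcripts compete.

If a reporter yields N peptides and the light transcript supplies a fraction f, the intensities are L = kNf and H = kN(1 − f). Isotopologues share the response factor k, so f = L/(L + H). Apply that ordinary ratio to each codon and keep the native background.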